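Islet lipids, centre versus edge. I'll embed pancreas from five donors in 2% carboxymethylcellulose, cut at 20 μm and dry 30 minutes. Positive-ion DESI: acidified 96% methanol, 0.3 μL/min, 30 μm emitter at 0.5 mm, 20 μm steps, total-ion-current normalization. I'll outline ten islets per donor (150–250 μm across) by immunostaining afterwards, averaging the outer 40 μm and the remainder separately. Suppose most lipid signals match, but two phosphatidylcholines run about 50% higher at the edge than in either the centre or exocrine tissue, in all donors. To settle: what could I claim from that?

The readout is each ion's share of the total current, which depends on lipid abundance, extraction and ionization. The question is whether a rim could appear without any local lipid difference.

Blurring is the first candidate. The 40 μm band spans only two pixels, and the spray footprint probably exceeds the step, so edge pixels include some centre and exocrine material. However, simple mixing gives a value between those of its sources, even after total-ion-current normalization. It cannot give one 50% above both. Blurring would more likely weaken a real rim, and the centres, 70–170 μm across, provide a reasonable comparison.

A second candidate is a different ionization environment at the islet capsule. A lower total current there would inflate normalized signals, but it would raise most lipids together. A shift in sodium or potassium should likewise affect the corresponding adducts of many phosphatidylcholines. With only two species rising and most signals matching, neither is likely. Raw intensities and the other adducts in the same spectra offer a direct check.

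The result would support a reproducible relative enrichment of two phosphatidylcholines at the islet periphery, amounting to about 50% in normalized signal. It would not establish an absolute concentration difference, the true width of the rim or its cellular source, since peripheral endocrine cells, capsule and vessels all fall within that band. Naming the exact molecular species would require tandem mass spectrometry.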